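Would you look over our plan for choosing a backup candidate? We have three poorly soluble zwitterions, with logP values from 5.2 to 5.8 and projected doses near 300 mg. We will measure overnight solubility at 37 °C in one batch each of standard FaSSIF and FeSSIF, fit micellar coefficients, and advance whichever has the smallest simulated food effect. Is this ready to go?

Your ranking assumes that whatever the test fluids leave out affects every candidate equally. But each solute interacts with its surroundings in its own way, so a shared omission need not give a shared error that cancels.

In your case the omission is fatty acid. A candidate that dissolves especially well without it would get too high a fasted exposure, and might win on an independence from food that it lacks in people.

I would expand the experiment. Oleic acid can leave a lipophilic zwitterion with about half its fasted solubility, and can either depress or boost fed solubility as pH changes. A change in micelle charge is plausible but unconfirmed, and since the evidence comes from a single drug, I can't say which of yours will respond.

Run every candidate in both standard and supplemented media. Add 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol for fasted, at pH 6.5. Add 6.5 and 0.72 mg/mL for fed, at pH 5, 6.5 and 7. Fit each fasted–fed pair on its own and rank the candidates twice. If the rankings differ, report both and favour the supplemented one pending fasted clinical data.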